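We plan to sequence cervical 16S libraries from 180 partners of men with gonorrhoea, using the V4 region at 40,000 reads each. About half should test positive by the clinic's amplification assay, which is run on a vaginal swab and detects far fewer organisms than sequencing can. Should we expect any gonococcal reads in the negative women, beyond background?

Possibly, because your more sensitive assay examines a different specimen, in a heavily exposed group. No assay finds what the swab failed to collect, and the commoner an infection is, the larger the share of negatives that are misses.

At your prevalence, with 95% clinical sensitivity and near-perfect specificity, four or five of your roughly 90 negative women would be infected. Dismissing their reads would leave them among your controls.

For chlamydia in high-prevalence cohorts, limited evidence indicates that most such reads can be missed infections, despite the diagnostic's better detection limit. For gonorrhoea that is only a suspicion, so reserve a second cervical swab. Where a negative woman has reads, extract it separately and run replicate gonococcal qPCR alongside blanks and women negative by both methods. If she confirms and those controls stay clean, reclassify her as infected.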